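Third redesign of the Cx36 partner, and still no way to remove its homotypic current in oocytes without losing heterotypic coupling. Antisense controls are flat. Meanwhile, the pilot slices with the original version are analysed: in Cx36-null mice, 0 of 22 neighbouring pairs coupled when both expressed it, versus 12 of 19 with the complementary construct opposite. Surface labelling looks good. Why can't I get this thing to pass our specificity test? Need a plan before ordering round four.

I should hold off on round four, because the original already looks specific in neurons, where I need it to work. Zero of 22 versus 12 of 19 is convincing, and the surface labelling and heterotypic coupling argue against a dead construct. An engineered connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells. The reason is unclear, though host proteins or expression level could contribute. I've likely been redesigning to pass the wrong test.

The effort should go into confirming the original. Zero of 22 still allows a true coupling rate up to about 13%, whereas zero of 60 would bring that to 5%. I'll add pairs across several animals, blind to construct, at matched distances and with heterotypic positives interleaved. I'll include the highest dose and longest expression time we intend to use, averaging sweeps to catch weak coupling. The complementary construct needs its own homotypic test, and both need testing against native Cx36 if they're going into wild-type mice.

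I'll keep oocytes for gating and rectification. One cRNA dilution series would show whether the homotypic oocyte current disappears while heterotypic coupling persists, though the slices should decide either way.

I'll propose making slice coupling our specificity criterion, with the limit agreed beforehand. If self-coupling appears there, I'll try a lower dose or weaker promoter, and only redesign if that fails.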